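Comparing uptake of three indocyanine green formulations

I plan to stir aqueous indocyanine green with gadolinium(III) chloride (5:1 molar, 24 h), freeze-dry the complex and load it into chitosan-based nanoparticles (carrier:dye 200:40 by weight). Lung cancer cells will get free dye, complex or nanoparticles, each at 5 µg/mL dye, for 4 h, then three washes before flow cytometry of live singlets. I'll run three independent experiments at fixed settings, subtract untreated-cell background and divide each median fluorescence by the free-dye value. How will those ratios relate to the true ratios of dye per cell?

I picture what one dye molecule experiences in each preparation. Added free at about 6 μM, it binds serum protein if any is present, enters the cell and settles on proteins and membranes, where it is mostly monomeric and comparatively bright. In the complex, it is held near other dye molecules and a paramagnetic ion, both of which can drain its excited state. In a particle, it makes up as much as a sixth of the dry mass, a local concentration of roughly 0.1 M. Its neighbours are only a few nanometres away, and indocyanine green's strongly overlapping absorption and emission favour self-quenching.

Would it escape before measurement? Over four hours, some complex will dissociate and some particles will release dye, restoring fluorescence. But much of the particle cargo probably remains packed in endosomes, especially whatever arrived in the last hour. The cytometer therefore sees uptake multiplied by a brightness that depends on formulation and release. A twofold brightness difference would hide a doubling of uptake, and severalfold quenching is plausible at this loading. Fixed settings and background subtraction cannot correct that.

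I expect the ratios to understate true dye per cell relative to free dye, most strongly for nanoparticles and less predictably for the complex. Even the ranking could reverse. I would extract counted, washed cells into DMSO or methanol under conditions that break up the particles and complex, then quantify dye against cell extracts spiked with each formulation to confirm recovery. Flow cytometry can then describe the distribution across cells.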